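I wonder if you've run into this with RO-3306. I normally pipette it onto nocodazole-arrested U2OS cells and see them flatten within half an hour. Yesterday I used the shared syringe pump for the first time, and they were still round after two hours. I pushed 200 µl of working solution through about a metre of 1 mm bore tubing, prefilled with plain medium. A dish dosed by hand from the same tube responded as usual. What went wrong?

The drug almost certainly never reached the dish. A metre of 1 mm bore tubing holds about 785 µl, so your 200 µl stayed in the line and the cells got plain medium.

Next time, prime to the tip with working solution, running about 2 ml to waste, then dispense your 200 µl. Keep the outlet out of the medium until dosing so that drug doesn't leak in early. Check delivery first with dye into a weighed tube, and make sure the pump is set for your syringe diameter.

If a primed line still fails, pipette some outflow onto cells. No response suggests the tubing is absorbing RO-3306, so switch to a short PTFE line. Flush yesterday's tubing too, since it may still hold drug.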